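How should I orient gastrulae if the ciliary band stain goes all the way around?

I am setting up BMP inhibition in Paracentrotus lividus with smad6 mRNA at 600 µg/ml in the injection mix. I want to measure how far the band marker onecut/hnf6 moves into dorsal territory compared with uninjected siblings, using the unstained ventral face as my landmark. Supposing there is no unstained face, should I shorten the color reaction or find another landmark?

Expect there to be no unstained face at that dose. In Paracentrotus lividus, smad6 mRNA above about 220 µg/ml suppresses the Nodal targets chordin and ectodermal foxA, and onecut/hnf6 spreads throughout the ectoderm. Nodal normally keeps the band out of the ventral side, so your embryos will resemble Nodal knockdowns. A shorter color reaction or a new landmark will not turn that into a measurement of BMP loss.

Here is how to get the embryos you want.

1. Bring the injected concentration below about 180 µg/ml, where smad6 mimics BMP knockdown. You could start at 150. Stay out of the 180 to 220 gap, where the outcome has not been pinned down.
2. Keep uninjected siblings, and fix both groups when the controls show sharp expression. Try a little after swimming blastula for ventral chordin, mesenchyme blastula or later for dorsal msx, and gastrula for onecut/hnf6.
3. Run the in situs together, with equal development times for injected and control embryos.
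4. Judge selectivity from chordin, which Nodal activates directly. You lose msx when either pathway is blocked, so it cannot distinguish them.
5. If chordin is normal and msx is absent, make your measurement. The band will extend dorsally, and your ventral landmark will be there.
6. If chordin is weak, the dose is still not selective, and if it is gone, expect ventral band staining again. Dilute further or use a morpholino against the BMP receptor Alk3/6.
7. If both markers are normal, check the mRNA or raise the dose, then repeat the stains.

A follow-up comment asks, "Does anyone know why a BMP inhibitor would do this?"

The likely explanation is that surplus Smad6 shuts down Nodal signaling, but whether cells stop responding to Nodal or make less of it remains open. The chordin stain catches both. Dilute your mix, and measure only batches that keep chordin and lose msx.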